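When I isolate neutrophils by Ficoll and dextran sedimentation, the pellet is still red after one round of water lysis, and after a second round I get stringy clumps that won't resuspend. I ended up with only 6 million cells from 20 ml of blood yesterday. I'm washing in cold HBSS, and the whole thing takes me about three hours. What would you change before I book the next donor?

I'd change the lysis first. The strings are DNA from burst neutrophils, which probably explains your yield, since 20 ml should give roughly 30 to 60 million.

Loosen the pellet completely, add cold water for 20 to 30 seconds, then immediately add an equal volume of 1.8% saline. Accept a pink pellet. If clumping persists, use ammonium chloride buffer for five minutes.

A very red pellet also suggests poor sedimentation. Use 1 to 1.5% final dextran 500 for 25 minutes at room temperature, and take only the upper layer.

Wash in HBSS without calcium or magnesium, spin at 300 g in polypropylene, and aim for two hours overall. Count before and after lysis to locate the loss. If yields stay low, magnetic negative selection from whole blood avoids lysis altogether.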